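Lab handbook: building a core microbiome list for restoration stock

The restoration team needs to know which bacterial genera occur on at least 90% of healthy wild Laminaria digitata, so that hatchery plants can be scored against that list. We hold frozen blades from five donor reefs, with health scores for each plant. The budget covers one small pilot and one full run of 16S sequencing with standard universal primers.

1. Protect bacterial depth first, because undersampled genera look absent. Avoid swabs and homogenizers, which break kelp cells and fill libraries with chloroplast sequences.
2. Cover 4 g of thawed, chopped mature blade with sterile phosphate-buffered saline and 1% BFR Peroxyvir. Agitate for two hours at 25 °C and 180 rpm so its enzymes and detergents release the biofilm.
3. Sediment host scraps at 300 × g for 15 minutes. Harvest bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C, separating them before lysis.
4. Use the QIAamp Fast DNA Stool kit, since removing inhibitors outweighs yield in kelp. Bead-based soil kits can add chloroplast reads.
5. Pilot triplicate pieces, as support for these choices is narrow. Check shared taxa, and divide your bacterial read target by one minus the chloroplast fraction to set depth.
6. Sequence blanks, because reagent contaminants can look like core members.
7. Calculate prevalence at equal bacterial depth, and prepare hatchery plants identically, since recovery affects profiles.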